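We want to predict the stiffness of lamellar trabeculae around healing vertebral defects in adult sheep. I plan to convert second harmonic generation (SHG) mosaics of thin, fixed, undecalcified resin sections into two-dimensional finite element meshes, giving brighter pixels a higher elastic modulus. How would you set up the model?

Establish which pixels are mineralized before assigning stiffness. Deep osteoid extends SHG roughly 8 µm beyond mineral, and if this fibril-poor layer outshines bone in your sections, your rule would make soft matrix the stiffest material.

Map calcium on a few of the same sections, register using interior landmarks, and look for SHG outside the mineral. If you find it, first try building the mineralized mesh from registered calcium maps, treating osteoid as a separate soft material. Assign moduli by tissue class, and drop the brightness rule.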